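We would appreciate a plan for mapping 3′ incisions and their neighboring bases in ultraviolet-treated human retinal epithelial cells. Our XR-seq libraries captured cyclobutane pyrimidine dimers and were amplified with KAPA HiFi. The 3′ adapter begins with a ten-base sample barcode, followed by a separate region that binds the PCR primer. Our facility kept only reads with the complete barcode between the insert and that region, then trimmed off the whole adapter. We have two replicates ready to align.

You can take your trimmed ends as the ends of the captured fragments and analyze them in the usual way.

Read ends become misleading when a fragment without a 3′ adapter amplifies because the primer anneals to adapter-like bases inside it. Trimming then removes real insert, moving the apparent cut toward the lesion and creating a downstream motif. Your reads, however, all carried a complete barcode that lies outside the primer. The primer could not have supplied it, so those molecules were ligated. Discarding reads because their genomic flank resembles the adapter would only lose genuine ends.

1. Align each replicate with mismatches allowed, so that reads bearing deaminated cytosines are retained.
2. Choose the lengths to analyze. At each length, find the highest dipyrimidine frequency at any position and multiply it by the number of reads. Cut off where this product drops steeply, which in human cells usually leaves about 22–30 nucleotides.
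3. Record the incision just beyond each read's last base. This is at the high-coordinate end of a plus-strand alignment and the low-coordinate end of a minus-strand alignment.
4. Collect the reference bases on both sides of each incision, oriented to the read, using all alignments in your chosen range.
5. Draw background sites from comparable regions at similar distances from dipyrimidines, so that the lesion's own composition is not mistaken for a cutting preference. Divide each base's observed frequency by its background frequency at each position.
6. Confirm the geometry with reads that differ from the reference by a single cytosine-to-thymine change. Plot that position for each length, expecting most lesions 4–10 nucleotides from the 3′ end.
7. Compare the replicates, and report the positions and preferences on which they agree.

A strong 3′ motif is not generally expected, so examine one carefully before crediting it to the nuclease.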